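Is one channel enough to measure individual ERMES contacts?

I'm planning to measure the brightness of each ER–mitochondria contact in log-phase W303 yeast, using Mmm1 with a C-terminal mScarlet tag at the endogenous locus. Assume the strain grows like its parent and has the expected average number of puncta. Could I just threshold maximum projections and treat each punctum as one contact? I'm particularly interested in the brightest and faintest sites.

You need a mitochondrial channel, and preferably a different subunit. In W303, around a quarter of cells with C-terminally tagged Mmm1 have puncta that sit away from mitochondria and show no detectable ERMES partners. Your brightness distribution would therefore include objects that aren't contacts. Endogenous expression doesn't prevent this, and it occurs with more than one tag. Growth, mean counts and even overall colocalization can look fine while individual puncta mislead you.

If you are starting fresh, fuse the fluorophore to the C terminus of Mdm12 or Mdm34 at the endogenous locus and label mitochondria too. You should get similar counts with no obvious growth defect. Tagged Mdm12 keeps to mitochondria and colocalizes with its partners in wild-type, log-phase W303, so calling its puncta ERMES sites is reasonable there.

If you already have the Mmm1 strain, do this for each condition:

1. Introduce a matrix marker and confirm that tiny mitochondria are visible. Otherwise, their contacts will seem to float free.
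2. Take stacks spanning about 100 entire live cells, with planes 0.2–0.3 µm apart.
3. Search for isolated puncta plane by plane. Maximum projections can manufacture overlap. A punctum right next to a mitochondrion counts as associated, because ERMES is on the outside.
4. If you find essentially no isolated puncta, carry on with Mmm1 in that condition.
5. If you do find them, swap to Mdm12 or Mdm34 and run these steps again, because a perfect record isn't proven for either.

If the project demands Mmm1 despite strays, the first thing to try is restricting measurements to puncta on mitochondria, ideally with a second tagged subunit present. Publish the percentages of puncta removed and cells affected, as that rule could reject dim real contacts. Since the faintest sites are part of your question, make Mdm12-mScarlet and image it with a green matrix marker.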